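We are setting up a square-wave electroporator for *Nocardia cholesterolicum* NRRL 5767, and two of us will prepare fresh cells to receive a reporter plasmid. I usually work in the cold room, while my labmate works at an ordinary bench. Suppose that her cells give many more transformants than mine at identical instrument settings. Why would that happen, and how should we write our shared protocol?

That would fit how this strain behaves. Washing at room temperature gives many more transformants than ice-cold preparation, which gives very few, and those washes happen before the cells meet any instrument.

The reason is unknown. In practice the cells clump less at room temperature, but whether clumping costs transformants has never been tested. Temperature could instead affect the envelope, altering DNA entry or survival of the pulse. Other handling differences may contribute as well, since the two washes have not been compared side by side.

For your shared protocol, specify three washes in room-temperature deionized water and one in room-temperature 10% glycerol. Resuspend the cells from 100 mL in 0.75 mL of 10% glycerol, place them on ice and use them immediately. Plan for tens of colonies with several micrograms of plasmid.

Splitting one culture between the two temperatures, with everything else matched, could establish that temperature matters, though it would not explain how. You need not wait for that. Both of you should wash at the bench and tune the instrument by PCR-confirmed transformants.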